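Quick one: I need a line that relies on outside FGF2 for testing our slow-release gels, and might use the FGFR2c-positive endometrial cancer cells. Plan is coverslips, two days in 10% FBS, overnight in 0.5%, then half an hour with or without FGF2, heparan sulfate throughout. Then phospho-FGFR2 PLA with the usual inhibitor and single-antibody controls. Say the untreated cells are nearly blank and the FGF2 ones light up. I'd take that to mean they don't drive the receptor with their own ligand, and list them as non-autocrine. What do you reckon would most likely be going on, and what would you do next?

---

The FGF2 response, with those controls, would convince me that the receptor works and the PLA detects it. The blank is harder to read, because it depends on where any homemade ligand has gone by fixation.

Whatever the cells release over two days is partly discarded with the 10% serum. Overnight, a coverslip's worth of cells has to condition a comparatively large volume, and low serum may reduce production, though findings on that are mixed. If the final treatment uses fresh medium, you discard that supply too, leaving half an hour for phosphates to come off the receptor and little time for ligand to rebuild. FGF2 held on the cell surface might survive the changes, but soluble heparan sulfate can compete it into the medium, even while serving as a cofactor. FGF2 also lacks a signal peptide, so much stays inside cells and can emerge slowly or upon damage.

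Finally, a weak continuous signal, with receptors being internalized, can look blank beside an acute saturating pulse. Your gel test would presumably run for days, letting endogenous ligand accumulate. Since FGFR2c responds to FGFs that epithelial tumour cells can make themselves, that is a real possibility here.

My best guess is that you'd have a ligand-responsive line whose own loop has been washed out or turned down by the protocol. I'm only moderately confident the loop exists, but quite sure this blank wouldn't exclude it, so hold off on listing them as non-autocrine. Next, grow them without added FGF2 at the density, serum level and duration of the gel assay, with no final medium change. Compare growth and PLA under vehicle, an FGF2-neutralizing antibody and your FGFR inhibitor. Suppression by the antibody implicates their own FGF2, while suppression by the inhibitor alone suggests other FGFR drive. If neither matters and added FGF2 boosts growth, use the line.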